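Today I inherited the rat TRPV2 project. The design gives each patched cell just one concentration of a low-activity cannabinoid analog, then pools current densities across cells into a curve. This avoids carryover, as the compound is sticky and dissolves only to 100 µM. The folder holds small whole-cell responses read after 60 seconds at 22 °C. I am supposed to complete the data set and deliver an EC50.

My first concern is whether 60 seconds means anything. Each cell still has to reach steady state, and pooling unfinished responses would give me a tidy but distorted curve. I could boost the signal with prior heat activation, but at 22 °C I might still be watching it rise minutes later. I need sustained warmth too.

I will start over, with one cell per coverslip in calcium-free solutions. Each gets one drug-free ramp to about 60 °C, at 5 °C/s and −70 mV, and should activate sharply near 55 °C. Then I will hold 42 °C, take a stable baseline, and apply that cell's dose until the trace flattens.

I will subtract the warm baseline at +100 mV, divide by capacitance, and fit the pooled values to I = Imax/[1 + (EC50/c)^h], where c is dose and h is the Hill coefficient. Vehicle and untransfected cells get matching heat.

The basis for this is slim, so I will first confirm plateaus at low doses and saturation at high ones. My number will be an apparent EC50, specific to primed channels at 42 °C.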